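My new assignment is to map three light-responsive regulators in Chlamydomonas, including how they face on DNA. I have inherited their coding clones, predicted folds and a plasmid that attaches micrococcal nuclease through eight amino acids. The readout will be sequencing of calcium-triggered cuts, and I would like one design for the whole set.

First I will extend the linker to about 33 hydrophilic residues, with 3×FLAG between regulator and nuclease. Keeping eight need not sharpen anything and could prevent cutting, probably where the attachment point lies far from DNA. For direction, I will tag each protein's DNA-proximal end, remembering that symmetric cuts cannot disprove oriented binding. Sites and orientation will come from roughly 30 seconds of digestion, and late peaks with poor motifs must pass an independent assay. Support is limited to a little yeast work, so I will compare both lengths for each algal protein.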